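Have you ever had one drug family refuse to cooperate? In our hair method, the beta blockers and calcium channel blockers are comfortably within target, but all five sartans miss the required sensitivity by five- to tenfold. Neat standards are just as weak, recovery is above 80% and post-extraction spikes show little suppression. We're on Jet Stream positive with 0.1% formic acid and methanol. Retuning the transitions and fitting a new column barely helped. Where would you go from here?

I'd replace the formic acid with 1 mM ammonium fluoride first, staying in positive mode. On a Jet Stream source, that can raise the protonated ion signal of most sartans about tenfold, which could close your gap. Weak neat standards, good recovery and little suppression largely clear the hair preparation, and retuning transitions won't help if little protonated precursor is forming.

Not all five will necessarily gain that much, so inject replicates with each additive at about 5 to 10 ng/mL to avoid saturation, flushing thoroughly between additives. Use fluoride without formic acid, check column compatibility and widen the acquisition windows, because retention will shift. Include your other drugs, which may not benefit. Then recheck suppression in spiked hair extracts and confirm that the weaker transition reaches a signal to noise of 10 at your required limit.

One cheap check belongs in the same sequence: prepare the same low standard in your usual diluent and in 50% methanol, in both glass and polypropylene. Adsorption or poor dissolution can affect standards and spikes alike, leaving recovery looking fine. If areas differ, change the diluent or vial.

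If any sartan stays weak, run a full scan of a freshly prepared standard through the column in both polarities. Sartans usually respond best in positive mode despite being acidic, but negative may win on background. Strong sodium or potassium adducts, 22 or 38 above the protonated ion, would call for fresh solvent and a trial of about 2 mM ammonium formate. Prominent fragments would call for gentler fragmentor or funnel settings. Try acetonitrile too, as it often reduces sodium adducts and sharpens these peaks.

Then optimise the source by repeated injections, since transition tuning leaves it untouched. Try nozzle voltages of 0, 500, 1000 and 1500 V, sheath gas at 300 to 400 °C and 11 to 12 L/min, and capillary voltages of 3000 to 4500 V. Judge by signal to noise near your limit, and trade some of the other drugs' spare sensitivity if needed.

Should you still fall short, halving the reconstitution volume and doubling the injection offers up to fourfold, provided peak shape and suppression hold. If the best sartan conditions hurt the other drugs, run the same extracts again under a separate short method.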